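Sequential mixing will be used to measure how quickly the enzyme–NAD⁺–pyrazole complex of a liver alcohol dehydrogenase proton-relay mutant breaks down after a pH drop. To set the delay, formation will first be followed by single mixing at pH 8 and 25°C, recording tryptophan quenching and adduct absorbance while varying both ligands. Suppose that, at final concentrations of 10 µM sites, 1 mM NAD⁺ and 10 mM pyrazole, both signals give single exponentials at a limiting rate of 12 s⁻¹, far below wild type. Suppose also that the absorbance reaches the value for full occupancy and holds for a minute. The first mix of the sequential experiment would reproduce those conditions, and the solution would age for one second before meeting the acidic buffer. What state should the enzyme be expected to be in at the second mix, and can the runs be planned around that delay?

A rate of 12 s⁻¹ corresponds to a half-time of about 58 ms, so a one-second delay allows roughly seventeen half-lives. On a single exponential, the unreacted fraction is then far below anything the instrument could detect. That the mutant is much slower than wild type does not matter, because the delay rests on the mutant's own measured rate.

The more serious issue is whether that rate describes formation of the finished complex. Tryptophan quenching alone could report coenzyme binding or a conformational change, and a damaged proton relay might leave the subsequent deprotonation of pyrazole and bond formation lagging well behind. The acid would then meet an intermediate, whose decay would be mistaken for that of the adduct. Here, however, absorbance reports the adduct itself, rises at the same rate as the quenching and reaches the value for full occupancy. There is no appreciable missing amplitude to assign to a waiting intermediate or a slowly reacting population. A later rearrangement invisible to both signals cannot be strictly excluded, but nothing suggests one, and the absorbance shows no drift for sixty times the proposed delay.

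The calibration also has to apply inside the ageing loop. The stated concentrations are final ones, and the first mix reproduces them at the same pH and temperature. NAD⁺ and pyrazole exceed sites a hundredfold and a thousandfold, so neither is meaningfully depleted. Since the rate is already at its limit, small errors in their delivery will scarcely affect it. Even a rate half as large would give more than 99% completion. Dilution at the second mix forms part of the conditions for breakdown, but cannot alter what has formed beforehand, and the steady plateau rules out significant loss of complex during ageing.

The enzyme can be expected, with high confidence, to reach the second mix with essentially every site in the enzyme–NAD⁺–pyrazole adduct, equilibrated at pH 8. The one-second delay has ample margin, and the runs should be planned around it as proposed.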